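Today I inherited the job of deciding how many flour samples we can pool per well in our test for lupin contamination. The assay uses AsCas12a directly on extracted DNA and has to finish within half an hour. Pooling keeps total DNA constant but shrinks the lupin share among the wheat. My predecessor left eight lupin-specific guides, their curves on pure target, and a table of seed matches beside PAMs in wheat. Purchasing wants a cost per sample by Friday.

The cost depends on pool size, and pool size depends on how fast the guide finds lupin among all that wheat. I am tempted to take the smallest number in the table. But equally frequent decoys can leave two guides with slowdowns that differ severalfold, and a leader on pure target can fall behind.

So I will write out the eight bases at the PAM end of each spacer, using the RNA strand. I want five or more purines first and little GC second, which means plenty of adenine. A seed that gets its low GC from uracil is a poor bet, since pyrimidine-rich seeds, and those especially, are typically hindered most. The table can still warn me about wheat repeats.

My best three go into triplicate wells with and without our usual wheat DNA load. I will subtract no-target wells and keep the guide with the earliest half-plateau time in wheat.

Only then will I dilute a known positive into larger pools to see which still read positive at thirty minutes. The seed preferences are unproven for such scarce targets, so my quote must rest on that measurement.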